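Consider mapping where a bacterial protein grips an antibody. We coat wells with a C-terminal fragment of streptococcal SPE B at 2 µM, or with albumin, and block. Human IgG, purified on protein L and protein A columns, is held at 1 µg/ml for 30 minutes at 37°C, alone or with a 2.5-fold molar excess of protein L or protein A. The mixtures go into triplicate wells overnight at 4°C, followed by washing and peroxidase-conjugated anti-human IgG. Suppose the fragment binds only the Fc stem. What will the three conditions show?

We begin with where each competitor sits. Protein L binds the variable domain of kappa light chains, out on the Fab arms. Protein A binds mainly at the junction of the CH2 and CH3 domains in Fc, a surface that many bacterial IgG-binding proteins use. Because we purified the IgG on both columns, essentially all of it can be recognised by either competitor.

We might wonder whether a 2.5-fold excess of protein L is enough. IgG at 1 µg/ml is about 7 nM, putting the competitor at about 17 nM, so some Fab arms may well remain free. For that to hide anything, however, the fragment would have to bind those arms, and we have supposed that it binds only Fc. Whether protein L occupies some of the arms or all of them, the stem stays available, and the prediction is the same.

Protein A, in contrast, attaches to the part of the antibody that the fragment needs. It has several binding domains and an affinity in the nanomolar range, so it should occupy a substantial share of the Fc during preincubation. As an elongated protein on a small stem, it is likely to obstruct the fragment, although the extent depends on how close their sites lie. We would not expect complete inhibition, since the excess is modest and the coated fragment has all night to capture any IgG that comes free.

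IgG alone should therefore give a strong peroxidase signal in the fragment-coated wells. IgG preincubated with protein L should give about the same signal, while IgG preincubated with protein A should give a clearly lower one. The albumin wells should stay near background in all three conditions. Inhibition by protein A but not by protein L is the pattern we expect from a grip on the Fc stem.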